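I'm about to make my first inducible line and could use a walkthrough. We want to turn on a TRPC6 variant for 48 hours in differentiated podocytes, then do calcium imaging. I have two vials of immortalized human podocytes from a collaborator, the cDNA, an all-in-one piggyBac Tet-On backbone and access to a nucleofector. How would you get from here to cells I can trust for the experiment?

I'd make stable pools and validate them after differentiation, allowing two to three months. I'm assuming these are the usual temperature-sensitive SV40 T podocytes, so confirm that and any existing drug resistance with your collaborator.

1. Thaw one vial at 33°C in RPMI with ITS and 10% tet-free FBS. Test for mycoplasma, bank ten vials, and run a kill curve (about 0.25 to 4 µg/mL for puromycin).
2. Clone and sequence the variant, wild type and ideally a pore-dead control. Avoid GFP if using Fluo-4.
3. Optimize nucleofection with a GFP plasmid, then give a million cells 2 to 4 µg DNA at 3:1 transposon to transposase. You'll need the transposase separately.
4. Select from 48 hours for 7 to 14 days, making two or three independent pools per construct. Freeze them early.
5. Differentiate on collagen-coated glass at 37°C for 10 to 14 days, checking growth arrest and synaptopodin.
6. Titrate 10 to 1,000 ng/mL dox for 48 hours, choosing doses that match wild-type and variant protein levels.
7. Load 2 to 5 µM Fura-2 AM for 30 minutes, record baseline, then add 50 to 100 µM OAG. Include uninduced cells, dox-treated empty vector and a TRPC6 inhibitor such as SAR7334.

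Gain-of-function variants can kill cells, so lower the dox if they detach. Pick clones only if induction is too patchy.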